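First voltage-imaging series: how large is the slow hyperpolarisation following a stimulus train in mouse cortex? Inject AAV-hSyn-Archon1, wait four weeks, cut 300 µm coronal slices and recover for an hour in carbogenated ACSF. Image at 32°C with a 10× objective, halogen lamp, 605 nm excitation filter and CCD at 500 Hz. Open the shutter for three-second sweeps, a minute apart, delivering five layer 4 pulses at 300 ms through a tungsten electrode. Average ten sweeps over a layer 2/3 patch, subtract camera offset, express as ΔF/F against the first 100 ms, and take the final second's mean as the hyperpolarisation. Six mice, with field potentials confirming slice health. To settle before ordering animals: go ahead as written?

Archon1 brightens with depolarisation, so a hyperpolarisation would appear as a small, slow fall in fluorescence. The difficulty is that anything else dimming the image over three seconds would look the same.

Bleaching is the most direct candidate. The reference is the first 100 ms after the shutter opens, and the measurement comes two to three seconds later, with no correction for drift. Archon1 is fairly photostable, but it is also extremely dim, so under a halogen lamp much of the collected light may be tissue autofluorescence, which can itself fade. Light-driven changes in the opsin could add drift in either direction. A population afterhyperpolarisation might be roughly a tenth of a percent or less, so even slight drift could match it. Averaging preserves this error because it is locked to shutter opening, and subtracting camera offset does not remove it. The minute between sweeps allows recovery but cannot prevent drift within each one.

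Stimulation can also alter light scattering for seconds through cell swelling. This would survive subtraction of unstimulated sweeps, and normal field potentials would not exclude it. Flavoprotein signals are less worrying because they are poorly excited at 605 nm. Four weeks should suffice for expression, and the final second lies well beyond the electrical artefact and fast synaptic response. Low brightness may still leave the real signal undetectable, although pooling pixels and sweeps helps.

As written, the series carries a high risk of reporting optical drift as hyperpolarisation, and two changes are warranted. Interleave identically illuminated sweeps without stimulation and subtract their average before measuring the final second. Then, before ordering all six mice, pilot this corrected protocol in expressing and non-expressing slices, proceeding only if Archon1 gives clear fast responses and a late dip exceeding the control's in absolute counts. That dip would probably reflect hyperpolarisation, measured in relative fluorescence rather than millivolts.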